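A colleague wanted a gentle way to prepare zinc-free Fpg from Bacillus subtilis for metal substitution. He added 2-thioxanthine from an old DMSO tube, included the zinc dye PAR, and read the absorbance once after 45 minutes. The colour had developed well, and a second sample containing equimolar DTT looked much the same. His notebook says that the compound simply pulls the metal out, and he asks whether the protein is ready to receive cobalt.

Analyse the old tube by LC-MS first, and repeat the treatment with reduced compound made up that day without DMSO. In that solvent, 2-thioxanthine can turn into a disulfide that frees zinc by oxidising the very cysteines needed to bind cobalt. The thione itself should leave Fpg active at a few hundred micromolar.

The DTT sample offers little reassurance. Matching thiol to compound may cut the rate by only a third to a half, so both reactions could be nearly finished by 45 minutes.

He should instead record 500 nm continuously for an hour, using 5 µM protein, 100 µM PAR and no EDTA. Parallel wells should contain no reductant, equimolar DTT, or TCEP at five times the compound concentration. Solvent blanks, protein-free blanks and zinc standards containing compound will reveal interference. Fitting zinc per protein to A(1 − exp(−kt)) gives rate constants to compare.

Strong slowing by TCEP would point to oxidation. Few enzymes have been characterised this way, so he should check his own for disulfides by non-reducing mass spectrometry before adding cobalt.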